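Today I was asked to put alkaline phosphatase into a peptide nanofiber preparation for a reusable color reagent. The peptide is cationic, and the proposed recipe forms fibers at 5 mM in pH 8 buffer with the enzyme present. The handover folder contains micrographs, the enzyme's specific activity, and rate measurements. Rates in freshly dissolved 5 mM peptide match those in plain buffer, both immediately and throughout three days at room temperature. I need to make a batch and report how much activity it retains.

Is there any reason to keep the enzyme out while the fibers grow? There would be if unassembled peptide inhibited it. That happens with RubisCO and certain cationic dipeptide conjugates, where it pays to finish the scaffold and clear away the monomer before loading. But the folder already covers this exposure. Fresh peptide at my working concentration leaves the phosphatase fully active from the moment of mixing to the end of assembly. I will use the proposed recipe.

First, I will dissolve the peptide to 5 mM in the pH 8 buffer and sonicate briefly. The enzyme goes in straight afterward, so it avoids the sonication. I will set up several enzyme amounts at the same peptide concentration to find the capacity, each with a peptide-free partner kept under identical conditions.

Next, I will leave everything for three days at room temperature. A portion of each mixture will get five minutes at 8,000 g, alongside a fiber-only blank. Extra sediment at that low speed would warn me that the load is high enough to cause precipitation.

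Then I will harvest the fibers at about 400,000 g for an hour at 4 °C and take them up in a known volume of buffer. I will assay that suspension and measure both protein and activity in the liquid above it, which tells me how much enzyme escaped capture.

For the report, recovery is the total activity of the pellet divided by that of its peptide-free partner. Active loading is pellet activity divided by the product of the free enzyme's specific activity and the fiber mass.

Finally, I will rinse with salt up to 300 mM to see whether the activity stays attached, and repeat the best condition with an independent peptide lot. Nothing here calls for a separate round of growing and purifying empty fibers.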